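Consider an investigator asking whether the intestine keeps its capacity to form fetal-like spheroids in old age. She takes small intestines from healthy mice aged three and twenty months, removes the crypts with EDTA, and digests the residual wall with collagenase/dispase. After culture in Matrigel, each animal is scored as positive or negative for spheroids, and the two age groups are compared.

Such scores arise from both the animal's cells and the way they are seeded. Mixed directly into gel, these digests fail for most mice, creating negatives that resemble biology. Instead, spread the cells in liquid growth medium over Matrigel that has already set, allow one hour at 37°C for attachment, remove the liquid, and cover with more gel. Most or all animals should then yield spheroids. An underlay beneath gel-suspended cells provides no attachment step. Because the evidence is narrow, first try both formats on split digests at each age.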